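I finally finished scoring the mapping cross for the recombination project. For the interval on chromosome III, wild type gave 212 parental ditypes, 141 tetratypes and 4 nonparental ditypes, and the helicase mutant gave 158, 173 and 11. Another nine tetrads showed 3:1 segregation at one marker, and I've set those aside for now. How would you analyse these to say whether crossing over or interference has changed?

Crossing over has increased, but these data don't establish a change in interference.

The Perkins formula, 100(T/2 + 3NPD)/total, gives 23.1 ± 2.0 cM for wild type and 34.9 ± 2.9 cM for the mutant (standard errors). That is a 1.5-fold increase, with p about 0.001.

Without interference, Papazian's equation predicts 9.9 and 18.2 NPDs, giving observed/expected ratios of 0.40 and 0.60. That hints at weaker interference, but with only 4 and 11 NPDs the difference isn't significant. Check each strain with Stahl's "better way" test. A convincing comparison probably needs a few thousand tetrads each, or flanking markers for testing adjacent intervals.

Keep the nine 3:1 tetrads out of the map calculation and report them by genotype as probable gene conversions. Compare spore viability too, since using only complete tetrads can bias the mutant's estimate.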